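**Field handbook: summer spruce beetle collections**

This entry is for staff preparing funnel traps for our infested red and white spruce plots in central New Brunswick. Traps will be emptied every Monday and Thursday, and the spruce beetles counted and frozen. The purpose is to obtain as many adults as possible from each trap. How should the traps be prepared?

Use MCOL, seudenol and spruce terpenes, which here catch several times more spruce beetles than the commercial Atlantic lure.

1. Attach racemic MCOL and racemic seudenol, each releasing 2 to 4 mg/day at 25°C, as the attractant pair.
2. Complete the bait with terpenes releasing 120 to 130 mg/day at 25°C.
3. Add no frontalin, since this recipe traps far fewer predatory *Thanasimus dubius* than the frontalin-based Atlantic lure.
4. Compare lures before switching outside New Brunswick, because the gain is unconfirmed there. On our plots, use the blend by default.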